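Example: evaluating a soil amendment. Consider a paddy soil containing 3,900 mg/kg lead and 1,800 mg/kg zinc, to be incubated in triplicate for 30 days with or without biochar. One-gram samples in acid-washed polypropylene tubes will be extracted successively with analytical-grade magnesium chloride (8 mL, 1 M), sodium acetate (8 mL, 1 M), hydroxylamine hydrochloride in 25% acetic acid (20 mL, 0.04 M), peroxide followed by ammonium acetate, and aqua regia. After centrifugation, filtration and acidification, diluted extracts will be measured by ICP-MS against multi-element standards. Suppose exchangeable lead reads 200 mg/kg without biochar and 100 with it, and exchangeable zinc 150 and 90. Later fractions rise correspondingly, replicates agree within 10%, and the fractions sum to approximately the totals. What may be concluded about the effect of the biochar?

I first wonder how much metal the reagents could supply, since no procedural blank is mentioned. Eight millilitres of 1 M magnesium chloride contains about 1.6 g of the hexahydrate. At a rough impurity level of 1 to 5 mg/kg, that adds about 2 to 8 µg, against measured amounts of 90 to 200 µg. Acid-washed tubes and ordinary filters should add little more. Both treatments receive the same contribution, so it cancels in the differences and slightly understates the percentage reductions. It cannot plausibly create gaps of 100 µg of lead and 60 µg of zinc.

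Next I compare extracts with standards. Concentrated magnesium chloride suppresses ICP-MS signals, and good overall recovery would not expose a bias in such a small fraction. But these extracts contain about 11 to 25 mg/L of each metal, so they would normally be diluted a hundredfold or more, greatly reducing the salt load. Any remaining suppression should be nearly the same proportion in both treatments, because the reagent dominates the matrix, and so the ratios survive.

Finally, a gram of amended material contains less soil, which does not cancel. However, a typical addition of 5 to 10% would lower concentrations by only about that much, well short of 40 to 50%, and dilution would not make the later fractions rise.

I conclude that, after 30 days under these conditions, biochar reduced exchangeable lead by about 50% and exchangeable zinc by about 40%, shifting them into less readily extracted fractions. The exchangeable share fell from about 5.1 to 2.6% for lead and from 8.3 to 5.0% for zinc, before a small correction for biochar mass. That supports immobilisation as defined by this extraction. The metals remain in the soil, and field persistence and uptake by rice are separate questions.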